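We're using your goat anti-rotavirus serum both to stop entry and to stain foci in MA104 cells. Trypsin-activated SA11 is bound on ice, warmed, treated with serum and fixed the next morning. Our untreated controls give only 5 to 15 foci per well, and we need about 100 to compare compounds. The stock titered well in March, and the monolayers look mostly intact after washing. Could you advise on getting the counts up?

My best bet is that too little virus is getting in, since cold binding and washing leave much of the inoculum behind. Try a threefold series up to 30 times your current dose, using a fresh aliquot activated with 10 µg/mL trypsin for 30 minutes at 37°C. Rinse away FBS first, bind for an hour in minimal volume, and add prewarmed medium for a full hour before the antiserum.

Alongside, include cold-bound wells without antiserum and a standard 37°C titration. If omitting antiserum restores counts, lengthen the warm period, choosing it from a 0 to 180 minute time course with this serum, since escape time can depend on the antibody. If only the standard titration works, increase the dose or binding time. If both are low, suspect the stock or trypsin, and check staining on a known positive.

Keep trypsin out overnight and fix at 14 to 16 hours, before infected cells detach.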